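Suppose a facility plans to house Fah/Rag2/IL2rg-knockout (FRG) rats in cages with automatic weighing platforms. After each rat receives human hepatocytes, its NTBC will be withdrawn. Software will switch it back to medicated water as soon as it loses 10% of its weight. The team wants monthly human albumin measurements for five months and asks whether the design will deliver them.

**1. The switch depends entirely on weight. Why does that matter?**

Liver failure develops quickly in these rats, and weight may not warn of it, however often it is measured. In moribund animals, weight loss appears out of step with the liver enzymes ALT and AST, though the mismatch hasn't been quantified. With complete withdrawal and a 10% trigger, expect only about a third to survive five months.

**2. What should replace it?**

Give retrorsine, 30 mg/kg intraperitoneally, two weeks before delivering 2.5 million hepatocytes intraportally. From one week before surgery, program seven days of 0.2 mg/L NTBC alternating with four days of 5 mg/L. Most recipients then survive five months. How much credit belongs to retrorsine, dose or timing is unresolved.

**3. What should the team do first?**

The regimen is established in just one FRG line, so cycle a few untransplanted rats for two months, with daily weights, enzymes after each phase and humane rescue criteria. If they need early rescue, shorten the low-dose phase to five days. If injury develops without that need, proceed to transplantation.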